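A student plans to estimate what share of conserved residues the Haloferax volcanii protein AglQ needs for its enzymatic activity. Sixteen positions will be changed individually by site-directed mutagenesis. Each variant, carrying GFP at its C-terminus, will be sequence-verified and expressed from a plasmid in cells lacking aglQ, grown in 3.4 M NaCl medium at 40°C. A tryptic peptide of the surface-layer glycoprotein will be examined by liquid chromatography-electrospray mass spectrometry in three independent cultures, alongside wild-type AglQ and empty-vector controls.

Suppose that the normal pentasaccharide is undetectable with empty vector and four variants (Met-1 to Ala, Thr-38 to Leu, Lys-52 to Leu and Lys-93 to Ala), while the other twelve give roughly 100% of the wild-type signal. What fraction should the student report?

Four out of sixteen gives 25%, but that assumes each variant gene became a protein that could be tested, so it helps to follow the route from plasmid to glycan. Sequencing confirms the DNA, and a single codon change will usually leave transcription alone. Translation is where one variant drops out. Met-1 is the start codon, and an alanine codon will not serve in its place. With GFP at the C-terminus, there is no upstream tag to supply a start, so this construct should make no full-length AglQ, or at most a truncated product from a downstream start. It would resemble empty vector whether or not the methionine had any role in activity. Its conservation is also expected simply because translation begins there.

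The other three should be translated, but could misfold or be degraded. Putting leucine in place of threonine or lysine could do that, particularly in a protein adapted to high salt. However, plasmid expression probably provides spare enzyme, and a modest drop in abundance would probably leave some pentasaccharide. An undetectable signal would require nearly complete loss of protein, which is possible but not the default expectation. An anti-GFP western blot would settle this and show whether the fusion is full length.

At the last step, the wild-type and empty-vector controls show that the glycopeptide is recovered and depends on AglQ. Spare enzyme could conceal partial defects among the twelve normal variants, but those residues would still not be essential under these conditions.

The student should report three of fifteen informative positions, or 20%, with Met-1 removed from both numerator and denominator and described separately as a start-codon knockout. Thr-38, Lys-52 and Lys-93 are the positions where the tested substitutions abolish function in cells. The blot should confirm that those proteins accumulate before the defect is attributed specifically to enzymatic activity.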